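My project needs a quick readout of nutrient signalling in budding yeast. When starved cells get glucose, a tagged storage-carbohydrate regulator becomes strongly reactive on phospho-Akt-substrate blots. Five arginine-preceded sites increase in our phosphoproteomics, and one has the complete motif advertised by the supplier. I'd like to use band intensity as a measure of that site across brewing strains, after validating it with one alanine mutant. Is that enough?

Your alanine mutant will probably still respond to glucose on that blot. Refeeding activates yeast PKA, and Akt-substrate antibodies can pick up PKA-type sites even when the arginine five residues upstream is absent. Any of your five sites might contribute, so you cannot yet equate the band with the best-matching one.

In one strain, make the five single mutants and a version lacking all five sites, followed by intermediate combinations as needed. Collect starved and refed samples alongside wild type. Normalize the phospho-signal to recovered regulator, subtract starved from refed, and divide each mutant's difference by the wild-type difference. Look for the combination that brings induction to background, and confirm that this protein still works.

If several substitutions are required, describe the band as a pooled readout. To follow your chosen residue across strains, use a site-specific antibody whose signal disappears in its single mutant.

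Evidence on this cross-recognition is too thin to predict proportions for your protein, so take those from the mutant measurements.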